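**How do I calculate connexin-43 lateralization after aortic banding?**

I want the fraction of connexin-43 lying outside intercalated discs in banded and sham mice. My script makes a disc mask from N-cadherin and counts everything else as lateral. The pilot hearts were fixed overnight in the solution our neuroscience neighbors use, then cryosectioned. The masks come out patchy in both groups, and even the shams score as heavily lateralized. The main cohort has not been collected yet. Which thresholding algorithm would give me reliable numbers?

Look up the ingredients of that fixative before changing the threshold. Brain glyoxal recipes contain acetic acid, which in heart can reduce N-cadherin signal-to-noise roughly sixfold. Every disc your mask misses turns normal connexin-43 into apparently lateral signal, and no algorithm can recover an unlabeled disc.

Prepare new pilot hearts with plain 3% glyoxal, made from 7.5 mL of 40% stock and 92.5 mL PBS. Leave out both acid and ethanol, and record the pH. Perfuse with PBS followed by fixative, immerse overnight at 4°C, wash, and give one night each in 15% and 30% sucrose. Permeabilize sections for an hour in PBS with 0.5% Triton X-100 and 0.2% Tween-20.

This advice rests on few hearts, and is less certain for connexin-43, so include 15-minute and overnight paraformaldehyde controls. Divide peaks by valleys along profiles across discs to compare contrast.

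Once sham discs are clearly outlined, expand the mask slightly, since connexin-43 sits beside N-cadherin. Then divide background-subtracted connexin-43 intensity outside the mask by the total, using identical rules for both groups.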